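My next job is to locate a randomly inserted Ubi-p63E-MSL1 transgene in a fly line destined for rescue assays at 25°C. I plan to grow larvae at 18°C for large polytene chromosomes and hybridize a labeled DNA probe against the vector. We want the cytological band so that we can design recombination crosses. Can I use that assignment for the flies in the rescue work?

Rearing temperature would concern me if I were linking protein binding in these spreads to rescue. Adult msl-1-null females co-expressing MSL1 and MSL2 from Ubi-p63E at 86Fb carry more of each at 18°C than at 25°C. My probe, however, detects DNA, and the insertion occupies the same band however much protein it produces. Comparing protein levels would add nothing to the map. I will grow the larvae at 18°C, read the band in several well-spread nuclei and use that position to plan the crosses.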